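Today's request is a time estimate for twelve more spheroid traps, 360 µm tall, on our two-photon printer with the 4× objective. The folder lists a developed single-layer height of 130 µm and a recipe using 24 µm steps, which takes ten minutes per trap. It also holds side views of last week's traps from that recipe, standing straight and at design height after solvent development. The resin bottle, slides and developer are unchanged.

A hurried decision to cut the step fivefold would turn two hours into about ten and risk overgrown traps. That sort of reduction is worth exploring when a step rests only on single-layer height, because nominally overlapping layers can fail in the solvent. Our step has already produced complete, developed traps under the same conditions, so the stack is known to hold. I'll keep 24 µm, quote two hours plus setup and development, and compare images before and after washing as I normally do.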